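A filter modeled on typical examples tends to remove the real cases that least resemble them. Short regulatory reading frames in plants, for instance, usually lie apart from the main coding sequence. Rejecting every candidate found fused to it in other species removes annotation errors, but also true regulators whose genes make fused splice variants. Evidence of one arrangement is mistaken for proof against another.

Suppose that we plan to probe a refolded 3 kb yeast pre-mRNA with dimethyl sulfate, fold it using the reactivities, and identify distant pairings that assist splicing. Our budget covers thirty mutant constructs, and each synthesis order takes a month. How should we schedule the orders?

Ordering down the ranked list would let one observed arrangement govern every round. A reactive strand, like a fused transcript, can belong to a candidate that works in another form. Months could pass without the relevant helix being tested.

With the related probe SHAPE, restraints reflect the dominant refolded structure and can conceal functional pairings despite suboptimal sampling, probably because these are transient or need proteins. For dimethyl sulfate this is a suspicion, which the first order should check.

Before ordering, fold again without probing data, leaving pairing distance unrestricted in both runs. Rank shared, restrained-only and unrestrained-only helices separately, retaining the last despite reactivity or local partners. Include all three classes in the first order. Each helix needs two single mutants and their compensatory double, allowing ten helices overall. Rescued splicing in the unrestrained-only class would show that the restraints had hidden a working pairing.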